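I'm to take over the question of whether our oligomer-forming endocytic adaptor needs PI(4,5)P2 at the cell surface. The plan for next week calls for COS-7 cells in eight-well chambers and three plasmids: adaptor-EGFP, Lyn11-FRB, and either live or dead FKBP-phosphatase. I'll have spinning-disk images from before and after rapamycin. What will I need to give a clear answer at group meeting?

The obvious move is to set every cell to 100% and plot live against dead enzyme. But the anchor alone lowers membrane localization of at least one such protein in COS-7. If mine is affected, both curves would start from a reduced baseline and look perfectly normal.

So I need adaptor-only and adaptor-plus-anchor wells, imaged without drug, with expression, total DNA and timing matched. I'll compare raw L = 100 × M/(M + C), where M is mean membrane intensity and C is mean cytosolic intensity. Free EGFP will mark the floor. Lipid sensors get their own wells.

If L holds steady, well clear of EGFP, the movies test retention over minutes. If it drops, I can try less anchor, but that's unproven, and I'd need to see the baseline return and the PI(4,5)P2 sensor still release.

With a lowered baseline, I'll present any flat trace as inconclusive and run the anchor-free test: 14 hours of constitutively active 5-phosphatase IV versus inactive enzyme and adaptor alone, checking that the PI(4,5)P2 sensor leaves and the phosphatidylserine sensor stays.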